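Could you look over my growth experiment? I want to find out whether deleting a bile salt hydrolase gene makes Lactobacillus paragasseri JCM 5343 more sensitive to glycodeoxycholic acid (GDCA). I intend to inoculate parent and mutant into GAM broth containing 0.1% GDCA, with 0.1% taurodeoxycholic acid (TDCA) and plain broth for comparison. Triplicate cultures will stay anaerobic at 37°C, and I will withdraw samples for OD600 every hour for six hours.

Plan on 0.05% GDCA. Informal experience suggests that 0.1% slowly solidifies GAM, which would spoil both sampling and your comparison of optical densities. TDCA can stay at 0.1% despite sharing the deoxycholate core.

Spend six hours on a trial run. Make up GAM with no salt, 0.05% GDCA, 0.1% GDCA and 0.1% TDCA. Leave one set sterile, and inoculate one set with each strain at your working density. Incubate as planned and tilt hourly. Watch for precipitate too, because it adds to OD600 and the parent forms it on TDCA agar.

Give both strains the same GDCA dose, and state that 0.05% is half the TDCA dose. Should you need more than the broth tolerates, compare growth on MRS agar with 0, 0.1%, 0.25%, 0.5% and 0.75% GDCA after five anaerobic days at 37°C.

Can you count on 0.05% staying liquid? Not entirely, because it works for the parent but is unproven for your mutant and reagents. Keep 0.1% if both strains' tubes stay fluid, use 0.05% if only that dose passes, and otherwise go lower or use agar.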